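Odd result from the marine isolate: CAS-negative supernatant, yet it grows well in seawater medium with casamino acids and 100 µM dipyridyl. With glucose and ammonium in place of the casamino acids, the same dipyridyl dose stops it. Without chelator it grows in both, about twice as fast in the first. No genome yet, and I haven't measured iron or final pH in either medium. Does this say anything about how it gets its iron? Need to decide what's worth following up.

Not much yet. It shows that casamino acids relieve dipyridyl inhibition, but that swap changes iron supply, metal binding, metabolism and pH together. My best bet is that they simply bring in iron. I'd consider these explanations, in this order:

1. Casamino acids contain contaminating iron. Dipyridyl binds ferrous iron three to one and is a fairly weak way to withhold ferric iron, so 100 µM may not be limiting in that medium. Chelex-treat the casamino acids stock and see whether protection disappears, then returns with added iron.
2. Growth on glucose and ammonium needs more iron, because making amino acids requires iron-sulfur enzymes, or the amino acids keep iron soluble. Either predicts protection by a clean, defined amino acid mix added to the glucose medium.
3. The pH differs. Glucose and ammonium cultures tend to acidify, while amino acid cultures go alkaline, which changes iron chemistry and adds stress. Measure final pH, and buffer both with 25 mM HEPES near pH 7.6 if they diverge.
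4. It makes a siderophore that you missed. Iron-sufficient cultures won't produce much, seawater salts can interfere with CAS, and amphiphilic marine siderophores can stay on the cells. Retest from a culture that is demonstrably iron-limited, including an ethanol extract of the pellet and matched blanks.
5. It borrows a ligand from the casamino acids. They can contain catechol-like iron carriers that Chelex may leave behind. Staphylococci can use these, but your isolate may not. Suspect this if Chelexed casamino acids protect and defined amino acids don't, at matched iron and pH.

I'd start with one microplate, running dipyridyl at 0, 25, 50, 100, 200 and 400 µM in four media: glucose and ammonium, the same plus defined amino acids, untreated casamino acids, and Chelexed casamino acids. Use washed, iron-depleted cells and compare each growth rate with its own no-chelator control. Duplicate the series with 50 to 100 µM fresh FeCl3, because without iron rescue you may be looking at dipyridyl toxicity or another metal.

If Chelex removes the difference, I'd drop this lead. If the isolate still grows well under verified iron limitation and stays CAS-negative, it's worth pursuing, especially if it does so without casamino acids. Sequence it then, and look for siderophore clusters, Feo, ferric ABC importers and TonB-dependent receptors.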